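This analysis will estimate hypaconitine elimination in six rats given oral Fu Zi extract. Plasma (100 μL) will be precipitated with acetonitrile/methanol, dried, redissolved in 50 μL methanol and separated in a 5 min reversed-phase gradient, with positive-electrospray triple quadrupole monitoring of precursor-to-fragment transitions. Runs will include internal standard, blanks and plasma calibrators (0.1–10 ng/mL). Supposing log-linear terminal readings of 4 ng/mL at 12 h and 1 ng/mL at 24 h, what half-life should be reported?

Let's put the two readings on the board. Going from 4 to 1 ng/mL is two halvings in 12 h, and both values sit comfortably within the calibration range, with the lower one ten times the bottom standard.

Now we ask whether that signal is all hypaconitine. Precipitation leaves phospholipids and other plasma compounds behind, and some will co-elute in a 5 min gradient. To be counted, though, a compound must match the retention time, the precursor mass near m/z 616 and the selected fragment. That is an unlikely combination, and an endogenous compound that managed it should also appear in blank plasma. We can size the effect by supposing a constant hidden background of 0.1 ng/mL, as large as the lowest calibrator. The true values would be 3.9 and 0.9 ng/mL, giving about 5.7 h. We would need around 0.5 ng/mL to pull the answer down to 4.3 h, and that would be obvious in the blanks and low standards.

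Those same compounds could suppress ionisation without giving a peak of their own. However, the plasma calibrators and internal standard largely compensate, and any constant proportional loss cancels when we take the slope. Suppression would have to differ substantially between 12 and 24 h, and escape correction, and nothing here suggests that.

Finally, because dosing is oral, slow absorption could contribute to the terminal slope. Oral data alone cannot exclude this, but it affects what we call the number and leaves the calculation unchanged.

So we have a rate constant of ln(4/1)/12 h, or about 0.116 per hour, and a half-life of 0.693/0.116. We should report an apparent terminal half-life of about 6 h after oral Fu Zi extract, fitting each rat's log-linear terminal points and summarising across the six animals.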